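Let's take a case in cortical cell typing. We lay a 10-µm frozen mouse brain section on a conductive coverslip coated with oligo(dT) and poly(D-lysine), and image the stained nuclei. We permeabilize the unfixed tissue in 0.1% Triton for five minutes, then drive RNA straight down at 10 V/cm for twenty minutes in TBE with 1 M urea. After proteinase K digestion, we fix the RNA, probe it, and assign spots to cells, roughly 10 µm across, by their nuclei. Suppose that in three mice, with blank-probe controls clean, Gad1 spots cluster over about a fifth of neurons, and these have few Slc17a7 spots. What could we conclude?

The main thing I would check is whether RNA spreads sideways far enough to land under the wrong nucleus. At 10 V/cm, free RNA moves roughly 10 to 30 µm per second, so once released it crosses the section in about a second, diffusing only a few micrometres at most. Tissue slows both drift and diffusion, and capture on the coating stops further movement, so the twenty minutes are not spent wandering. Some leakage could occur during permeabilization, but much of the mRNA remains in bulky complexes within the tissue.

Your result also tests this directly. Spread over a cell diameter or more would put abundant Slc17a7 from surrounding excitatory neurons onto the Gad1 cells and blur the clusters. Clean blanks would not exclude that, but the observed separation largely does. The few Slc17a7 spots are readily explained by overlapping cells, neighbouring processes and imperfect boundaries.

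You can conclude that the transfer preserves enough cellular resolution to distinguish Gad1-positive inhibitory neurons from Slc17a7-positive excitatory ones, and that about a fifth of the sampled neurons are inhibitory, as expected for mouse cortex. I would not read the stray spots as coexpression or treat spot counts as absolute transcript numbers.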